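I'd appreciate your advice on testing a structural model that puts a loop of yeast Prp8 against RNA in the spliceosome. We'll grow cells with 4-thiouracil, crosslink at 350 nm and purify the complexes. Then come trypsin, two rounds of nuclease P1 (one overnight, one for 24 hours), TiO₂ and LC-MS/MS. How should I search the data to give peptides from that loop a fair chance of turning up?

Look for +385.9916 Da as well as +306.0253 Da. Knowing that P1 leaves one phosphate would steer you to the smaller mass, but with your protocol the two-phosphate version is the most frequently assigned. You could overlook the loop by omitting it. In most cases the nucleotide holds that second phosphate, though how it acquires it is unresolved.

Allow two missed tryptic cuts, as crosslinked peptides usually have one or two. Then inspect each loop spectrum. A phosphate localised to a serine, threonine or tyrosine other than the linked residue means you have a crosslinked phosphopeptide. If the location is unclear, compare lambda phosphatase and mock treatments, applied before TiO₂, before interpreting it. That control speaks for the adduct in general and cannot certify your particular site.

Is adding the mass certain to help? No. Being the commonest adduct doesn't tell us how many matches you will gain overall, or whether any will fall in your loop. Run searches with and without it at a 1% false discovery rate, and test your model with both masses if the additional matches have solid fragment coverage.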